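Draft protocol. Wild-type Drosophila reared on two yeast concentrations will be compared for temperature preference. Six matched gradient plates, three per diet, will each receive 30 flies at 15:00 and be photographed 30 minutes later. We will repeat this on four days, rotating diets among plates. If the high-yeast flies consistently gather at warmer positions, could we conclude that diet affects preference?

Comments. A half-hour wait on a trait that varies through the day raises the question of who gets measured late. Long trials distort comparisons when subjects take turns. With single flies, later ones read warmer, and the wait is largely wasted, because one reading at three minutes gives much the same answer as 10–20.

Here, however, every plate starts at 15:00, so there is no queue and neither diet is tested later. These are also groups, for which the three-minute finding doesn't justify a shorter trial. A consistent difference would support an effect of diet.

1. Load all six plates together as drafted.
2. Keep the full 30 minutes before photographing.
3. Compare the diets using each plate's mean as a replicate.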